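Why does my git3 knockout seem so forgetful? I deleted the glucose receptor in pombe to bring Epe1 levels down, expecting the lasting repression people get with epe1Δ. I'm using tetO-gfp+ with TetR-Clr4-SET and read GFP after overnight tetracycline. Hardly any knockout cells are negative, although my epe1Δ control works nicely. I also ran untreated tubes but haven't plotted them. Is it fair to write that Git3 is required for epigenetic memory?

Not yet, because your knockout may never have been properly silenced. Both git3Δ and glucose limitation can leave this reporter leaky before tetracycline, even while boosting spreading at the mating-type boundary. The evidence is sparse, so plot those untreated tubes against silenced wild type and an unsilenced control. If the knockout's distribution sits higher, write that initial silencing is impaired and memory remains undetermined. Scaling by the starting negative fraction won't help, since the underlying chromatin may still differ. If the distributions coincide, compare final/initial negative fractions after equal numbers of divisions.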